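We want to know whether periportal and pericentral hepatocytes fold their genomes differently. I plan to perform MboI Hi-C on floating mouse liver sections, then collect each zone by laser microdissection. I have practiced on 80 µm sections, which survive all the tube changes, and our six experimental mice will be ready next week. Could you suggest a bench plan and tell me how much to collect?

Hi-C contacts arise when an enzyme cuts crosslinked chromatin and neighboring ends are ligated, so nuclei that remain uncut contribute almost nothing. MboI digests liver sections poorly above about 10 µm, even when both faces are exposed. Your essential change is therefore to cut at 8–10 µm and let fixation supply the strength.

1. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C, and quench with glycine.
2. Cut on a vibratome in ice-cold PBS.
3. Lyse for 20 min on ice in buffer containing 0.2% Tween-20.
4. Incubate in 1.2% SDS at 65°C for 1 h, which these sections withstand, then in 1% Triton X-100 at 37°C for 15 min.
5. Digest overnight with MboI and fill in with biotin for 2 h, both at 37°C. Ligate for 8 h at 25°C.

Confirm on a gel that digestion produces a shorter smear and ligation restores a high band. Then stain and dissect at least 600 nuclear profiles per zone. That represents about 300 cells and supports roughly 200 kb resolution.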